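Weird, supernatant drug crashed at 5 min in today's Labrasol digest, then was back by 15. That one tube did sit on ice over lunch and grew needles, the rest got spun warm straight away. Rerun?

You probably don't need a full rerun. The 5 minute dip is most likely from that tube's time on ice. Cooling lowers solubility, and the wait gave a probably supersaturated sample time to crystallise, so the needles took drug into the pellet. The 15 minute sample was spun warm, so the apparent recovery needn't mean anything redissolved in the vessel.

Exclude the point, record the handling deviation, and keep the rest of the curve. Don't rewarm the tube and report a new value, because crystals may not redissolve to the original supersaturated concentration.

What to do next depends on how much you need that point:

- If you only need the later values or a rough ranking, carry on, and compare areas using the same time points across runs.
- If early behaviour matters, run a short repeat with samples before enzyme and at 2, 5, 10 and 15 minutes. Labrasol digests quickly, so the missing point can't simply be assumed to lie on a straight line.
- If you want proof, split the repeat's 5 minute sample, spinning half warm immediately and leaving half on ice for as long as before. A drop in only the iced half confirms the artefact.

If you still have the original tube, dissolve the pellet in methanol or acetonitrile and assay it. Finding the missing drug there confirms precipitation, which is useful because fatty acids can also crystallise in the cold. Should a promptly spun warm sample dip too, treat it as real, examine a fresh drop under crossed polarisers, and look for oil just above the pellet. Medium-chain blends near saturation can briefly lose drug to a dense oil early in digestion, though that is less likely in a surfactant-rich system like Labrasol.

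Next time, add inhibitor at sampling, spin straight away at 37 °C, and dilute the supernatant into your assay solvent. That is the safe place to stop for lunch. Keep a photo of the needles too, since, if they are drug, they show it can crystallise from this digest and are worth watching for at higher loads.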